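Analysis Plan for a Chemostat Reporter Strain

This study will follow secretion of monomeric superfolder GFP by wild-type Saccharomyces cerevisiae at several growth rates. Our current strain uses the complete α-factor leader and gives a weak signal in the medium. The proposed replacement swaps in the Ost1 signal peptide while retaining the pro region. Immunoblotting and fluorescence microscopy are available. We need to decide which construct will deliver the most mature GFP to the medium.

Fuse GFP directly to the Ost1 signal peptide, keeping signal peptidase cleavage and leaving out the pro region, Kex2 site and spacer. The pro region chiefly assists this GFP with posttranslational entry into the endoplasmic reticulum (ER), an obstacle that cotranslational Ost1 removes. Retaining it hastens ER export, yet in this host it increases Vps10-dependent vacuolar loss and reduces yield.

The primary outcome will be secreted GFP of the correct size per unit biomass. Because findings elsewhere are mixed, verify the choice against the proposed hybrid and the current leader. Use single-copy integrants with the same promoter at the working expression level, and immunoblot both cells and medium.

As a secondary analysis, score cytosolic fluorescence as failed entry and fluorescence within FM 4-64-stained vacuoles as diversion. ER fluorescence alone will not justify restoring the pro region. If diversion appears, remove Vps10 domain 1 in a test strain and confirm carboxypeptidase Y retention. For an F-fold gain at unchanged synthesis, report the lost fraction as approximately 1 − 1/F.

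Repeat the three-leader comparison for any other protein or host.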